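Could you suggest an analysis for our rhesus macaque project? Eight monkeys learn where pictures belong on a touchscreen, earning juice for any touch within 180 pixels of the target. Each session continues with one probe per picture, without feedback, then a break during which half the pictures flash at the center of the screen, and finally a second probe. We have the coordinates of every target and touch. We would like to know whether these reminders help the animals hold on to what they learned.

Make your main score the distance between the two probe touches for each picture.

Your reward window lets a monkey settle on a spot well away from the target. A central flash says nothing about location, so it presumably reactivates that spot. If a touch starts 120 pixels off target and later moves 50 pixels sideways, it ends up 130 pixels off, and you record just 10 pixels of forgetting. Subtracting or covarying initial error cannot recover the rest, because distances omit direction.

1. Remove likely guesses on the first probe, such as errors more than two standard deviations above that animal's mean. Match the remaining reminded and unreminded pictures on first-probe error.

2. With target (xs, ys), first touch (x1, y1) and second touch (x2, y2), calculate drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Declare drift primary and error secondary in advance.

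3. Before separating conditions, confirm that mean drift is below mean error in most animals. This matters because the evidence for lasting personal offsets comes from people. If the check fails, the first misses may be mostly reaching noise, and you should use error.

4. Subtract each monkey's mean reminded drift from its mean unreminded drift, and test the eight differences against zero. Positive values indicate stabilization.

5. To assess wild touches, fit the second probes with a two-dimensional Gaussian around the first touch plus a uniform density of 1/screen area, pooling animals if trials are scarce. Count a touch as remembered when the Gaussian is its likelier source, and compare rates between conditions. Repeat with the target as the center.

Present both scores, since a monkey can be consistently wrong. The evidence that drift detects reminder effects more readily is thin, so compare the two standardized effects directly before claiming that.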